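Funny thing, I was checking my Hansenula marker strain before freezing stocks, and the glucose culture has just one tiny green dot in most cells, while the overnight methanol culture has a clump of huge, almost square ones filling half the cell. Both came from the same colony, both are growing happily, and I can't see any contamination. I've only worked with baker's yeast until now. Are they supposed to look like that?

Yes, that's just how Hansenula peroxisomes should look. On glucose, cells usually keep a single small one. Methanol induces enormous amounts of alcohol oxidase, which crystallises in the matrix, so the organelles swell into a tightly packed cluster of nearly cubic shapes. Baker's yeast cannot grow on methanol and never does anything so dramatic, even on oleate.

Go ahead and freeze your stocks from the glucose culture, in 15 to 25% glycerol at −80 °C. Save a picture of each condition as a reference for checking revived cells.

When imaging methanol cultures, keep them out of glucose or ethanol medium, since either triggers pexophagy and the big peroxisomes largely disappear within a few hours.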